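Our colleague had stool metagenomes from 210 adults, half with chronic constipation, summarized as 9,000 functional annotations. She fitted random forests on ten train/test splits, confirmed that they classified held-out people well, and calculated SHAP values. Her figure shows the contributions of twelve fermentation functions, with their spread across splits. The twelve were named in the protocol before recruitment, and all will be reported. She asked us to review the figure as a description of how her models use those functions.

The figure can stand. SHAP would be a concern if features had to clear an importance knee in every split, because ranking fluctuations can empty that intersection while accuracy holds. Gini importance averaged over about 20 forests tends to be steadier there, although evidence is mixed and needs checking on identical splits. Repeated pruning of easily separated classes would also warrant inspecting earlier rounds. Here, however, the protocol fixed the twelve functions, so no cutoff can remove one. She should keep SHAP and report the contributions with their spread.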